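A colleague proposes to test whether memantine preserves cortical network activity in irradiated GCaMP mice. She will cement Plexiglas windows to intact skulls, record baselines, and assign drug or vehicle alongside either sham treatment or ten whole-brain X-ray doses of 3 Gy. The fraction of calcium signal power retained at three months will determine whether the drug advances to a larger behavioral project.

Recorded calcium power depends on the window as well as the neurons. X-rays can degrade windows already in place, although the support for this is still anecdotal. An optical loss in both irradiated arms could obscure protection by memantine, and unexposed shams cannot remove it.

Retaining the baselines would require first showing that irradiated and sham windows keep their clarity, reflectance and vessel sharpness for three months. Without that check, she should implant after treatment, verify comparable clarity, and judge the drug across randomized, age-matched groups.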